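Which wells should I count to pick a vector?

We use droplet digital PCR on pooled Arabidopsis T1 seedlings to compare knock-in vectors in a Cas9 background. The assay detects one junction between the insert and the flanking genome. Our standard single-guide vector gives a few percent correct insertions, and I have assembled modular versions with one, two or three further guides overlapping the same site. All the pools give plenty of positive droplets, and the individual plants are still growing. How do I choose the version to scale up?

Most people would normalise junction copies to a reference gene and take the highest, breaking ties in favour of more guides. However accurately you count droplets, though, a single junction cannot distinguish complete insertions from those that are correct at only one end. Adding guides to an already productive one can make complete insertions several times rarer with little change in junction signal.

Go back to individual plants. Identify the junction positives, amplify across the locus from outside both homology arms, and sequence the full-length products. For each vector, calculate p as plants with a correct allele divided by all plants screened. Test the trend in p against cassette number, and assay indels in about twenty plants each to see whether cutting rose at all.

Scale up your standard vector unless another convincingly improves p. Sowing for 3/p transformants gives roughly 95% odds of at least one hit. Arrays are mainly worth trying where single guides target badly.

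Support for this is thin and labs report differing outcomes, so do check your own plants.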